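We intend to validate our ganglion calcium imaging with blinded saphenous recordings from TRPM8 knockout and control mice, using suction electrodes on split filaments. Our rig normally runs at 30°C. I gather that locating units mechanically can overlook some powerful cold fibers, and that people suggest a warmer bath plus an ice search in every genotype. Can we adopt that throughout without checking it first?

Check first. Mechanical searching can indeed miss mechanosensitive knockout fibers with about triple the ordinary cold discharge, and ice finds them. But bath temperature is only a suspect, alongside rarity, so the full change may not repay the work.

Compare probing with non-contact ice on the same knockout filaments at 33–35°C, and cool strong, adapting units from both 34°C and 30°C, counterbalanced. If about 100 filaments bring no additions, probing likely suffices for mechanosensitive fibers at that temperature. Otherwise, try both searches throughout, reserving the mechanical sample for prevalence.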